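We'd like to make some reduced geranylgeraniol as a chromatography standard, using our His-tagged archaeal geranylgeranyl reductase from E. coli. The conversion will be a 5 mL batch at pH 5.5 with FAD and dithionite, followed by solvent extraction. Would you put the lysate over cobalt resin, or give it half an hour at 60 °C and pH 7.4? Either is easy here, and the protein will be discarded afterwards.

Although the protein is disposable, it has to stay in working order through a move from one set of conditions to another. Withstanding one stress says little about withstanding a second. A rough preparation can come through the first looking healthy and then aggregate under the next.

For you, those stresses would be heat and then acid. Heat-enriched preparations of this reductase largely precipitate at pH 5.5, whereas affinity-purified ones do not visibly suffer. That is a thinly documented property of this enzyme, and nobody has established whether heat damage or host contaminants are responsible. The likely cost is an extract containing mostly starting material, which you might blame on a poor substrate.

Take the cobalt route, with no heating. After a neutral wash, recover the enzyme in 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Don't elute straight into the acidic buffer, as you will get less back. Lower the pH only when combining the batch: 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate, started with 65 mM fresh dithionite. Run a small portion for 80 minutes at 37 °C, and scale up once it shows soluble enzyme and reduced product.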